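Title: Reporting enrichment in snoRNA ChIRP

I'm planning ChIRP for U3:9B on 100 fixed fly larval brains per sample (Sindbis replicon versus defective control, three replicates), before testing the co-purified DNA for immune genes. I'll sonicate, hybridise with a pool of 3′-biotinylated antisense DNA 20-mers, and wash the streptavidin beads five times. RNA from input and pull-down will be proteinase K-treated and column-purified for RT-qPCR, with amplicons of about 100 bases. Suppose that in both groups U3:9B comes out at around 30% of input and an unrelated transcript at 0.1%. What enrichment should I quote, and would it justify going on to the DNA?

The relevant comparison is between the two recoveries, each already normalised to its own input. Provided the input fraction has been accounted for, 30% divided by 0.1% gives 300-fold, or a little over eight PCR cycles.

One possible artefact is capture probe surviving the RNA purification and being amplified. Some may carry over, but a 20-mer cannot supply both primer sites of a 100-base amplicon, and the 3′ biotin blocks its extension into a longer template. A probe overlapping a primer might interfere with the reaction, but that is an implausible source of a correct product at 30% of input. Column purification further reduces the amount present.

Genomic DNA is a more credible template, since chromatin is present and the probes could capture the U3:9B locus itself. However, it would have to rival the RNA in copy number. U3 RNAs are generally abundant, whereas the gene has only a few copies per cell, so its contribution should be small. A reaction without reverse transcriptase would confirm this.

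The remaining limit is that related U3 copies may share probe or primer sequences. This would not undo the enrichment, but attributing it specifically to U3:9B depends on the primers distinguishing those copies, which can be checked from their sequences.

The figure to quote is approximately 300-fold enrichment over the unrelated transcript, with about 30% of input recovered in both groups. That is efficient, selective capture and justifies going on to the DNA. Similar recovery with the replicon and the defective control is helpful, because differences in DNA signal will not simply reflect unequal capture efficiency. Association with immune genes remains for that next step to establish, using negative loci and an RNase-treated or independent probe-pool control to exclude direct probe binding to DNA.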